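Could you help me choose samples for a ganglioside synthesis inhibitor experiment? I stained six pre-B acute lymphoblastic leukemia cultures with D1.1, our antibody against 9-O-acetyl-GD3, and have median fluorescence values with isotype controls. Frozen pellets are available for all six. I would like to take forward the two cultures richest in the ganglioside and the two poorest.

Rank them using lipid extracts from those pellets. Avoid alkali, which removes the acetyl group, and measure 9-O-acetyl-GD3 per cell by thin-layer immuno-overlay or mass spectrometry.

Fluorescence could misorder your cultures because D1.1 also binds proteins. On a pre-B leukemia Western blot, expect numerous bands, including one near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Proteins can carry 9-O-acetyl sialic acid, and it survives SDS-PAGE and transfer. Their share of the staining is unknown, and evidence across lines is thin, so blot your own lysates too.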